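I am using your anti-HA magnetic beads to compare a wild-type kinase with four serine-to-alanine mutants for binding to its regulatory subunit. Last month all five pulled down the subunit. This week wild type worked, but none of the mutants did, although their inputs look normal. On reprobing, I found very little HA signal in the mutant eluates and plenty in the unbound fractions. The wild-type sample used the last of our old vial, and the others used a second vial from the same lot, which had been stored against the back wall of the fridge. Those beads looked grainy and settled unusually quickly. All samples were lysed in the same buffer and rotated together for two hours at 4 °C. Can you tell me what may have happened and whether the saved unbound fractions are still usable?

The second vial most likely froze against the fridge wall. Freezing can aggregate magnetic beads and damage their antibody, which fits the graininess, rapid settling and uncaptured HA signal. This run therefore gives no evidence that your mutants have lost binding.

The unbound fractions are probably usable if they have been kept cold for about a day or were promptly frozen at −80 °C. After several days in the fridge, use fresh lysate. Fractions already in SDS sample buffer are suitable only for blotting.

1. Retire the suspect vial, as resuspension will not restore damaged antibody. Store its replacement upright at 2 to 8 °C, away from the walls, and check the fridge with a min/max thermometer.
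2. To confirm the cause, split one wild-type lysate between suspect and new beads, then blot eluates and unbound fractions for HA.
3. Thaw any frozen fractions on ice, add fresh protease and phosphatase inhibitors, and clear at about 16,000 × g for 10 minutes at 4 °C.
4. Save a new input sample, then rotate with your usual amount of new beads for two hours at 4 °C.

Recovery of the subunit would show that the mutants still bind, but a negative could reflect dissociation during storage. For a quantitative comparison, repeat all five from fresh lysates with one vial, because the wild-type fraction has already been depleted.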